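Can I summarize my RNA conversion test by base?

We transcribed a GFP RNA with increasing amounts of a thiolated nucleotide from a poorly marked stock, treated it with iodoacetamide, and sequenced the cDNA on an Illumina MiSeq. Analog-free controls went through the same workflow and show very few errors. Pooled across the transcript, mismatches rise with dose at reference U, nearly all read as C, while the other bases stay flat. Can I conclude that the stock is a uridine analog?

Best answer: Subtract the control's pooled rate for each substitution type and read off the one that grows with dose. Yours indicates a uridine analog, as expected for 4-thiouridine.

Pooled U errors can mislead in R9.4.1/Guppy direct RNA sequencing, where U calls are already fragile and modified C can make them worse. You sequenced cDNA on a MiSeq, so no modified RNA passed through a pore. Reverse transcriptase inserts G opposite alkylated 4-thiouridine, producing a T-to-C change at the modified position itself. Your summary by base is appropriate.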